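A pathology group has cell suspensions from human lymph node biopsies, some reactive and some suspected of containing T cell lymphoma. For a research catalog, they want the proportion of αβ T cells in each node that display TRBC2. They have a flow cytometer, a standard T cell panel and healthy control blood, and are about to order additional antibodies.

Ignoring rare double positives, a node contains fractions A with TRBC1, B with TRBC2 and N with neither. Suppose the TRBC2 antibody misses an amount M.

Direct counting gives **B − M**. M depends on the reagent, and indirect SAM.2 staining can miss considerably more than JX1.1.

Normalizing to single positives gives **(B − M) / (A + B − M)**, so the missing cells still distort the answer.

Counting TRBC1-negative cells gives **B + N**. That is an acceptable fallback only for healthy cells with two clean peaks. Tumors can make N large, and even reactive samples can show spurious TRBC1-dim subsets.

Dual staining reveals **N + M** as double negatives. Since N is tiny in healthy blood, that material tests M. Co-stain several controls with JOVI.1 and your anti-TRBC2 candidate, gating live, single CD3+TCRγδ− cells. Accept two distinct clusters with no more than about 3% double negatives. Findings on these clones are mixed, making this local test essential.

Then dual-stain the nodes and report **100 × TRBC2+ / all αβ T cells**. List double negatives separately, and remember that tumor cells lacking surface CD3 fall outside this gate.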